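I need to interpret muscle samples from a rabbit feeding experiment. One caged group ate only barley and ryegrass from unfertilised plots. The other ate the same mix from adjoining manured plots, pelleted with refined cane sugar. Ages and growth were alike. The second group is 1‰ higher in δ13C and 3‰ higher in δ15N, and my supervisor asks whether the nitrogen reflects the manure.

A joint rise can mislead when animals eat wild C4 herbs, whose δ15N may exceed that of C3 herbs by 1–5‰ (about 2.3‰ in semi-arid northern China). Then I would subtract that offset times the difference in C4 share. The evidence is mixed, so anyone doing this should check local plants.

Here the only C4 ingredient is refined sugar, which supplies carbon but essentially no nitrogen. There is nothing to subtract. I will compare the means as usual and, if the confidence interval excludes zero, attribute the difference to manured feed.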